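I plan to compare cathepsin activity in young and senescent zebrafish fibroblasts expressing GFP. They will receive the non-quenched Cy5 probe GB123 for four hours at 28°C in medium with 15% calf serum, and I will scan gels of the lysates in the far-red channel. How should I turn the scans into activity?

GFP crosstalk is the usual worry, but your far-red scan excludes it. Consider instead that you are adding a whole molecule to test one reactive group. The rest of an agent can have effects that get credited to its special feature. In flies, an enzyme overexpressed in clock cells can shift daily activity, but so can unrelated proteins.

Here, probe held without its warhead reacting would inflate your estimate. In serum-grown cells, GB123 and its nonreactive amide analog GB125 both label albumin strongly near 66 kDa, and the signal survives SDS-PAGE for unknown reasons. Quenched GB119 labels it only weakly.

I suspect your fish cultures will behave similarly, so check by running both GB123 and GB125 at 1 µM, after an hour with 50 µM JPM-OEt inhibitor or vehicle. Quantify individually only those bands that the inhibitor suppresses and GB125 leaves unlabeled.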